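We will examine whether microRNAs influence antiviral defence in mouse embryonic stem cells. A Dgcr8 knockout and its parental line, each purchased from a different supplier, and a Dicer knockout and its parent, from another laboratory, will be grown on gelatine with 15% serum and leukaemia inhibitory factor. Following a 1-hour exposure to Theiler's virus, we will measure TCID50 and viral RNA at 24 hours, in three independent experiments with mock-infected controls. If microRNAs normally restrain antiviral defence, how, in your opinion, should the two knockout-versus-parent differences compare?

Both knockouts should resist the virus better than their parents. Dgcr8 and Dicer act at successive steps in making canonical microRNAs, so losing either should release the same brake, lowering both TCID50 and viral RNA at 24 hours.

The Dgcr8 pair's separate suppliers could complicate this, since passage history can alter susceptibility. However, the lines share a parental background and will be cultured alike, and drift would have to oppose and roughly match the microRNA effect to erase it. The independently derived Dicer pair also checks against a chance difference. Dicer additionally makes small interfering RNAs, so losing antiviral RNA interference could favour the virus, but that would reverse the result only if it outweighed the defence released by microRNA loss. Nothing here suggests that it would.

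The straightforward prediction therefore holds. Expect lower titres and less viral RNA in each knockout than in its own parent. The fold reductions need not match, because each protein has other functions, and it is the shared direction that implicates microRNAs.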